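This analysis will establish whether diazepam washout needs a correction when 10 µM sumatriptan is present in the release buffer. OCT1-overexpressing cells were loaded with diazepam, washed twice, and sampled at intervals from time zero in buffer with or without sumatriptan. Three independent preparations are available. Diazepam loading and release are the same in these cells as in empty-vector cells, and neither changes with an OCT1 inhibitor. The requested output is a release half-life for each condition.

A second substrate can markedly increase retention when the probe leaves mainly through OCT1, even at a concentration well below its uptake Km. That requires OCT1 to carry a meaningful share of the efflux. Here, neither adding the transporter nor inhibiting it changes diazepam release, as expected for a lipophilic drug that crosses membranes passively. Sumatriptan may accumulate, but it has no appreciable OCT1-mediated diazepam export to block. We will therefore use the ordinary washout analysis and expect overlapping curves.

Cell contents will be blank-corrected, normalized to protein, and expressed as fractions of the time-zero value. For each preparation and condition, we will fit F(t) = exp(−kt), adding a plateau if the residuals indicate a persistent bound fraction. The half-life of the releasable pool will be ln(2)/k.

We will compare log half-lives within preparations and report the geometric mean ratio with its 95% confidence interval. Replicate wells will be averaged within each preparation. No transporter correction or additional interaction experiments are planned.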